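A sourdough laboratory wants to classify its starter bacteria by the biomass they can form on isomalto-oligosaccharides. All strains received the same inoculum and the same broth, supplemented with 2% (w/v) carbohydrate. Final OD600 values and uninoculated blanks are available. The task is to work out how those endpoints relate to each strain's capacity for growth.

Begin with a culture that turns sugar into cells until something else stops it. Ignoring background growth, its corrected endpoint is D(s) = min(ks, L), where s is sugar concentration, k is yield per unit sugar and L is an acid or nutrient limit. Under this model, any generous dose measures L.

Now allow concentrated substrate to reduce yield by a factor f(s) between zero and one. Then D(s) = f(s) × min(ks, L). If f falls as s rises, D can pass through a maximum. A low D(2%) could thus mean either a small L or a small f, and replication cannot separate them. Only varying s exposes the downturn.

It follows that each strain needs endpoints at about 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, from otherwise identical triplicate cultures followed for some 72 hours. Classify it by the independently confirmed maximum, and report the loss as 1 − D(2%)/D(peak).

That loss can approach one half, but support for it is limited and may not extend to sourdough bacteria. The factor f has no established mechanism or fixed value, so the curve must be measured.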